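How can a defective enzyme look active on a blot? TTLL11 adds glutamate chains to tubulin, but in cultured cells it also modifies an unidentified protein running between the two tubulin bands. Mutants that grip microtubules poorly still modify this protein, so measuring the whole region exaggerates their activity on tubulin. Any size window credits its intended occupant with the work of the others.

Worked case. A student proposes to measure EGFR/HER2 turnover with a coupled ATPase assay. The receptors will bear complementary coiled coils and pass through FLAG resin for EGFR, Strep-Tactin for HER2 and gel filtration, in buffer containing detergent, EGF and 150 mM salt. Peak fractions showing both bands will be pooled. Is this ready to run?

The pool is also a size window, and its second occupant is the ligand-stabilised EGFR homodimer. Heterodimer turnover will be overstated if that contaminant is faster, and understated if it is slower. Unlike the blot, this cannot be fixed with a better gel, because the contaminant contains no distinctive polypeptide.

Tethered, doubly affinity-purified material can remain approximately half homodimer after gel filtration. This is unexplained and rests on scant data from kinase-deleted receptors, so the student must first measure the pool's EGFR:HER2 molar ratio, R, and the homodimer's rate. For two species, the heterodimer fraction is 2/(R + 1). If R were 3, the pooled rate 4 per minute and the homodimer rate 6, assuming independent contributions would give (4 − 0.5 × 6)/0.5 = 2 per minute.

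This untested correction needs a cross-check. Replacing EGFR's dimerization arm (precursor residues 266–281) with a linker disrupts homodimers while preserving HER2 association and phosphorylation. The student should prepare that variant, determine its composition and compare rates.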